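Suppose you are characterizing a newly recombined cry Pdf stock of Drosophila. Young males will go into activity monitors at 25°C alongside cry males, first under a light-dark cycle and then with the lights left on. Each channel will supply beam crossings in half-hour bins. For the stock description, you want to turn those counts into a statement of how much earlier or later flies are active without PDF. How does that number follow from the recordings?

The usual approach subtracts mean peak times in one incubator and credits the result to PDF loss. Its flaw is that this difference depends on the light intensity.

Write the double-mutant peak at intensity I as M(I) and the control peak as C(I). A recording yields D(I) = M(I) − C(I). Changing the lighting therefore gives, modulo 24 hours:

D(bright) − D(dim) = [M(bright) − M(dim)] − [C(bright) − C(dim)].

From 30 to 1,000 lux, the control bracket is under an hour, while the mutant bracket is about half a day. Subtracting the control cancels almost nothing, and a six-hour delay can become an apparent advance of similar size. One recording supplies only one point on D(I).

It follows that you must sample I. Start with 30 and 1,000 lux, measuring lux and irradiance at the tubes. Match the stocks' backgrounds so that D compares the intended genotypes, and run about 30 males of each per intensity together. Entrain in 12:12 light-dark for five or six days and record constant light for nine.

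A peak requires a rhythm, and double-mutant rhythms tend to fade after four or five cycles, so use day two. For each fly, fit

y(t) = m + a cos(ωt) + b sin(ωt), with ω = 2π/24.

Its peak angle is θ = atan2(b, a). Since hours 23 and 1 are neighbors, the group phase is atan2(mean sin θ, mean cos θ)/ω. Angles scattered around the circle yield no group phase.

For the same reason, wrap D as ((D + 12) mod 24) − 12. Positive values mean later, but +12 and −12 coincide, making direction ambiguous near them.

If D changes between the endpoints, add intermediate levels, particularly up to 300 lux, where most of the movement occurs. In the stock description, list the activity difference at each intensity, with rhythmicity and period from days three to nine.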